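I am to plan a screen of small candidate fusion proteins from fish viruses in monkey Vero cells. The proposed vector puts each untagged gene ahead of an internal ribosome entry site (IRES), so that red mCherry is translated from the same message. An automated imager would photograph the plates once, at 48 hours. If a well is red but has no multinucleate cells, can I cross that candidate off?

I could cross off a working protein that way. In human 293T cells, two rotavirus species I NSP1-1 proteins fuse weakly alone at 18 hours, but undetectably from IRES constructs with a green reporter at about 48. I can't assume that carries over to my proteins, cells and reporter, but if it does, red wells would falsely reassure me.

I'll accept clear fusion. Before dropping any negative, I'll run it beside its untagged gene alone, matching backbone and DNA amount, at both times, with empty-vector, known-fusogen and fluorescent-plasmid controls.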